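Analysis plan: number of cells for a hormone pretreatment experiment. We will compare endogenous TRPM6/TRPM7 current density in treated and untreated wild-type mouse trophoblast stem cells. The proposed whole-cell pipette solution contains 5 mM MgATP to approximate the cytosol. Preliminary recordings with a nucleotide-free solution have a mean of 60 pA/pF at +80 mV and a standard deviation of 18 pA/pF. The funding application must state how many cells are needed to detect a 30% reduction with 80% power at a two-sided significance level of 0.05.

Sample size will be calculated for the solution actually used. Entering the preliminary values directly would suggest about 16 cells per group, but assumes that MgATP leaves the current intact. Such insensitivity has been reported for overexpressed heteromers. Native TRPM6 only shifts the IC50 from about 1.5 to 3.2 mM.

1. We will predict the control mean as I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is the nucleotide-free mean and MgATP is in mM. At 5 mM, about 30% remains, giving roughly 19 pA/pF. The target difference therefore shrinks from 18 to about 5.6 pA/pF.

2. We will retain 5 mM because the question concerns cytosolic conditions. If supplying kinases becomes the only requirement, we will consider 1–2 mM, which preserves about 90–70% of the current, and verify signalling with a positive control.

3. We will match free Mg2+ across solutions because it inhibits independently. Matching will not prevent the loss caused by MgATP.

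4. We will interleave pilot recordings at 0 and 5 mM, measuring the plateau at +80 mV around 400 seconds after break-in. The curve comes from one cell type, assumes complete block at saturation and may shift with free Mg2+. If the ratio departs from about 0.3, we will titrate MgATP and refit.

5. We will calculate cells per group as approximately n = 16 × (s/d)^2, where s is the pilot standard deviation at 5 mM and d is 30% of that pilot's mean. Leak and noise do not shrink with the channel current, so we will not simply scale down the old standard deviation. For illustration, an s of 8 pA/pF would require about 33 cells per group. The application will mark the number as provisional until the pilot is complete.

6. We will verify identity by outward rectification and suppression by high internal Mg2+. Sensitivity to MgATP will not be treated as evidence that TRPM6 is missing.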